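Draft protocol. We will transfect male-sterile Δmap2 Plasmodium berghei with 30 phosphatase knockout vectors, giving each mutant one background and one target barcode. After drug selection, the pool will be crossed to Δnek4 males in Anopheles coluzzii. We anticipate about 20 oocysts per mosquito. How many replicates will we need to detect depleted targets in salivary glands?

Comments. Any replicate estimate assumes that the mutation shared by the whole pool removes only its intended function. Because functions depend on common machinery, one change often impairs several. A mutation used to disrupt pairing of the kinase BRAF, for instance, also weakens its binding to some drugs, so pairing can get undue credit for a lost response.

Here the intended loss is male fertility, but Δmap2 also appears to matter after fertilization, possibly in sporozoite development. Its barcode is steady at 50% in blood, yet lower and highly variable in oocysts and glands. You could blame targets for the background's behaviour, and extra replicates would not remove a bias. Settle the line first.

1. Switch to Δhap2 and run a pilot cross.
2. Sample the blood fed, midguts at about day 12 and glands at day 21.
3. Divide background reads by background plus target reads in every sample. Reject the line if its share drops or scatters well beyond the blood replicates.
4. Once it passes, use four replicates of about 50 mosquitoes.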